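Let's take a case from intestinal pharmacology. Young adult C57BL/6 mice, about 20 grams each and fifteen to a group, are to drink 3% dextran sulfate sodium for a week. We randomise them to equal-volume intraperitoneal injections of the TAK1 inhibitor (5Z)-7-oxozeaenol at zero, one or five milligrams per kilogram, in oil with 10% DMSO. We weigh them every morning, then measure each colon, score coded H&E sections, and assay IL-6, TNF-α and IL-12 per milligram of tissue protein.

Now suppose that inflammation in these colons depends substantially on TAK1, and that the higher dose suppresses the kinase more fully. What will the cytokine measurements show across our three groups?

We expect a stepwise fall, with IL-6, TNF-α and IL-12 highest in the zero-dose mice, because TAK1 feeds the NF-κB and MAP kinase pathways that drive their production.

We might wonder about the vehicle, since DMSO can dampen inflammation and oil can irritate the peritoneum. If we inject roughly 100 microlitres, each mouse receives about 10 microlitres of DMSO, an ordinarily tolerated amount. More importantly, all three groups receive the same volume of the same mixture, so any shift in baseline is shared. To hide the inhibitor's effect, the vehicle would have to nearly abolish the colitis or overwhelm it with inflammation independent of TAK1. Neither is plausible against a week of 3% dextran sulfate sodium.

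So our first reading holds. Per milligram of tissue protein, all three cytokines should average highest with vehicle, lower at one milligram per kilogram and lowest at five. Individual mice will overlap, and levels need not return to those of a healthy colon, because the chemical injury to the epithelium continues.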